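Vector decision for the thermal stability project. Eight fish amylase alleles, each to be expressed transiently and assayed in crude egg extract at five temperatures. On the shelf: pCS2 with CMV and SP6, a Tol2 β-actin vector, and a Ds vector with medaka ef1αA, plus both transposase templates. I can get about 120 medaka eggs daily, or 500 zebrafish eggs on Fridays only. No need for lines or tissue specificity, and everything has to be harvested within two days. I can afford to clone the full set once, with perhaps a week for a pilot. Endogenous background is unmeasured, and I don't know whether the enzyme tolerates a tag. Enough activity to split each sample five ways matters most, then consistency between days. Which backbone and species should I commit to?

I would choose Ds ef1αA in medaka, injected into the yolk, with untagged alleles. This promoter gives more whole egg activity from the yolk than from the cell, whereas β-actin and mRNA gain little or nothing. Daily eggs allow independent replicates. Pilot one allele before cloning the rest.

1. Inject one-cell eggs with 2 to 4 nl of 10 ng/µl plasmid and 100 ng/µl Ac mRNA. Include a cell-injected group to confirm the gain for amylase. Keep the Ac unless the pilot shows it is unnecessary.
2. Inject 15 eggs per pool, expecting about ten survivors. Grind them whole at 24 h, before activity falls, alongside uninjected controls. Include calcium and chloride, avoid EDTA, and check the medium because amylase is secreted.
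3. Commit if a fifth of a pool gives about ten times background. Then run all eight alleles daily, normalising each extract to its own reference temperature.

If activity falls short, use pCS2 SP6 mRNA in Friday zebrafish, at 100 to 200 pg per egg.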